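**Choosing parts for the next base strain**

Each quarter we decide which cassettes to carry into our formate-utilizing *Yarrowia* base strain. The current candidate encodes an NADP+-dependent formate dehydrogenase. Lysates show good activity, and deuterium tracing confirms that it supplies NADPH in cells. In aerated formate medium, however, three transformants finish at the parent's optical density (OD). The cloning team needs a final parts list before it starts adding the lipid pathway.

Hold the list until you have tested this cassette under antioxidant protection. Formate inhibits respiration, and extra NADPH can raise reactive oxygen species (ROS) further, canceling a real benefit. Neither lysates nor tracers show that cost.

1. Grow parent and transformant with and without 10 mg/L butylated hydroxytoluene, using at least three independent clones each. All four groups are essential, because the scavenger might help any strain. Vortex it in from a 1,000-fold acetone stock to prevent precipitation, give controls equal acetone, and reduce the dose if the parent suffers.

2. Use flasks unless plates grow equally well. Passage repeatedly and include carbon-free controls, since reserves can fund about two doublings.

3. From final biomass, calculate I = (treated transformant / treated parent) / (untreated transformant / untreated parent), with a log-scale confidence interval. **Require both I above one and a treated transformant that beats the treated parent.** Equal improvement means only general stress relief.

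4. Check the explanation by staining separate samples for 30 minutes with 20 µM dichlorofluorescin diacetate (excitation/emission 485/535 nm) and 200 nM MitoTracker Red FM (581/644 nm), normalizing to OD. Grow on glycerol plus formate if cells are scarce. Masking predicts more ROS and less mitochondrial signal, both reversed by protection.

5. Confirm with 10 µM menadione for six hours in preculture, which protects differently, by inducing the cell's defenses.

6. If growth is rescued, list the cassette with cytosolic superoxide dismutase or glutathione reductase, chosen by growth and ROS. Retest the assembled strain, since individually protective enzymes can raise ROS together. Measure dry weight per formate consumed before claiming better yield.

Persistently high ROS leaves the question open. If ROS was never elevated, or falls without better growth, examine flux, ATP supply and assimilation.

The evidence for masking is narrow and labs report mixed effects, so let our own measurements settle the list.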